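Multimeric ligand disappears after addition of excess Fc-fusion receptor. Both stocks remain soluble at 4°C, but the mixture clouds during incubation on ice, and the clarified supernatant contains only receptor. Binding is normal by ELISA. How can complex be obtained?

First warm a cloudy aliquot to room temperature. BAFF 60-mer with TACI-Fc precipitates reversibly on ice, though other pairs may not. If yours clears, redissolve the cold pellet and run size exclusion, both at room temperature, and keep fractions off ice. Check for aggregates by negative stain.

If it stays cloudy, the dimeric Fc fusion is most likely cross-linking the ligand into an insoluble network, which cannot form when one partner is immobilised in an ELISA. SDS-PAGE should show both proteins in the pellet either way.

1. Use a monomeric receptor. Express the ectodomain alone, or cleave off the Fc and remove it and uncut fusion with protein A. Mix at 1.5 to 2 receptors per ligand site, then purify by size exclusion. A fusion with only one receptor arm also works.
2. If the dimer is essential, add dilute ligand to a ten- to twentyfold excess of receptor sites with rapid mixing, and use it promptly without concentrating.
3. If monomeric receptor also precipitates it, check the mixture's pH and try 300 mM NaCl.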